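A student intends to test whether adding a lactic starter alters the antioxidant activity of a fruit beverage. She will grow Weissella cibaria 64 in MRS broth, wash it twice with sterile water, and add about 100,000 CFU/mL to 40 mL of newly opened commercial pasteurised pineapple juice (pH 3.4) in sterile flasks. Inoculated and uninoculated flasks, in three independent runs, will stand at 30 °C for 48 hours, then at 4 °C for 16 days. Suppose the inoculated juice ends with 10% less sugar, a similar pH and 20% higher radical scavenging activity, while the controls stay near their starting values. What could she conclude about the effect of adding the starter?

The inoculated and uninoculated flasks share the same juice, temperatures and storage time, so the comparison isolates the effect of adding the starter. Washing the cells twice makes carry-over of antioxidant material from MRS negligible, and the inoculum itself is far too little biomass to account for a 20% rise in scavenging.

Two days at 30 °C could let stray yeasts or moulds consume sugar and alter the juice. However, newly opened pasteurised juice in sterile flasks should contain very few, and any arriving from the juice or general handling would be just as likely to grow in the controls. Those stayed near their starting values. Chance contamination would have to strike only the inoculated flasks across three independent runs, which is not a credible explanation.

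The 10% fall in sugar is consistent with modest metabolic activity in a juice that is quite acidic for Weissella. The similar pH also fits, because pineapple juice is buffered by citric and malic acids, and lactic acid, with a pKa near 3.9, is mostly undissociated at pH 3.4.

Provided the difference is consistent across the runs, she can conclude that adding W. cibaria 64 raised the juice's measured radical scavenging activity by about 20% and lowered its sugar by about 10%, with little change in pH, under these incubation and storage conditions.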